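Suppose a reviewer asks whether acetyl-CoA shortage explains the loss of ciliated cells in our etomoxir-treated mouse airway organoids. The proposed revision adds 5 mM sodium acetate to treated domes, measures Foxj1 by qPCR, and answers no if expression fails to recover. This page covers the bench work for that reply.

1. Run acetate alone against pH- and sodium-matched vehicle in three organoid preparations before assaying metabolites, as labs' findings diverge. At 5 mM it suppresses mouse airway differentiation markers, conceivably through feedback on fat oxidation, and could mask recovery.
2. If Foxj1 drops, retry the rescue with less acetate.
3. Separately block cytosolic acetyl-CoA production, which can reduce ciliation. Weak blockade misleads, so confirm depletion and try knockdown or BMS-303141 before reporting no effect.
4. Unless a harmless dose replenishes acetyl-CoA under etomoxir, tell the reviewer that a failed rescue leaves the question open.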